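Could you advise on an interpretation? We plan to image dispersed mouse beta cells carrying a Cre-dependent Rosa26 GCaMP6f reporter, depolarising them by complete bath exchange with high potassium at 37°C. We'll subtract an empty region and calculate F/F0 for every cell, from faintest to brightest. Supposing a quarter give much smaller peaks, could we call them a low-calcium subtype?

Unequal stimulation is the obvious worry, but exchanging the whole bath takes care of that. I'm more concerned about dividing by a faint baseline. Whatever a specimen itself emits or absorbs gets credited to the probe. In brain imaging through mouse skull, changing light absorption by blood can pass for neural activity, even with a calcium-insensitive protein.

Your empty region leaves each cell's own glow in F0. That would shrink the ratio most where indicator is scarcest, and could invent your subtype.

F/F0 doesn't reliably cancel expression in very dim cells. In chromaffin cells, TH-Cre labels unevenly even with Rosa26, and barely fluorescent cells give roughly sevenfold smaller ratios with normal kinetics, probably because of autofluorescence. Sox10-Cre labels those cells more uniformly, but for beta cells you must check your own driver. Plot peak ratio against baseline brightness, compare time to peak and half-width, and immunostain for GFP. If the small responders are dim with ordinary timing, suspect weak expression first and report them separately.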